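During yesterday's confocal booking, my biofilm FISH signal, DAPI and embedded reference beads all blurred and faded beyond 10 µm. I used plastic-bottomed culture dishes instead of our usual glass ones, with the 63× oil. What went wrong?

The plastic bottom is almost certainly responsible, since blurred beads point to optics. Your objective expects 0.17 mm glass, and culture plastic, often about 1 mm thick, causes spherical aberration and uses up the working distance.

- For the next run, return to #1.5 glass or imaging-grade polymer bottoms.
- To rescue these samples, mount a #1.5 coverslip over the biofilm on a spacer and image through that, or use a water-dipping objective on an upright microscope.
- If fading persists through glass, suspect the mismatch between oil and aqueous sample, and use water immersion or an index-matched mountant.

Check a quick bead stack first, and avoid forcing the focus deeper, as the lens may be pressing on the dish.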